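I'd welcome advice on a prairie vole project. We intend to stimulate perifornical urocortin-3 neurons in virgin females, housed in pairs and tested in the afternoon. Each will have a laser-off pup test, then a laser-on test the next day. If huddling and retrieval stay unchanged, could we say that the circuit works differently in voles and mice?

Not yet, because your first measurement is also a formative event. An animal that learns from being tested may become insensitive to a treatment that would have worked earlier.

Yesterday's pups could therefore hide today's suppression, and you would credit the species with a difference made by the schedule. For voles this is only a suspicion. In virgin mice, limited evidence indicates that one unstimulated encounter can make parenting withstand this stimulation, probably through learning.

Keep your females pup-naive, and pilot your order against ON, OFF, ON, using five-minute tests a day apart. Give fluorophore controls matching sessions and light. If order matters, suppression should emerge more clearly when the first encounter is stimulated. Complete all three sessions before comparing species, since in mice the deficit comes mainly in the second ON.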